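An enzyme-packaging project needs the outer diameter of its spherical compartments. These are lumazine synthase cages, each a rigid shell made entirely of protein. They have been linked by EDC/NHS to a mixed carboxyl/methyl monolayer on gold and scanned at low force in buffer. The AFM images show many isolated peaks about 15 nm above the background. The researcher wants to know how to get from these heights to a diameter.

A sphere of diameter d, lowered by δ on attachment, stands at height H = d − δ. For membrane vesicles, adhesion makes δ large. Conserving ellipsoid volume then gives d = (D²H)^(1/3), with D the tip-corrected width, but rupture or selective capture defeats that correction. This is why vesicles are better started on poly-L-lysine/glutaraldehyde mica.

These cages are rigid and have no membrane, so δ is small and d ≈ H. Keep the gold surface, average about 100 isolated peak heights above the local background, and report the diameter, here about 15 nm.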